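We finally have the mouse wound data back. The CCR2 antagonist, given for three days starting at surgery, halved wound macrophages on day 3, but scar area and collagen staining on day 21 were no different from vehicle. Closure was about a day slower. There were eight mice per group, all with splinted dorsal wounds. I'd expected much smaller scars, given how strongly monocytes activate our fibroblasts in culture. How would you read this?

I'd read this as showing that briefly reducing early recruitment modestly delays closure without a large effect on the final scar. It leaves open whether monocytes drive scarring later. I'd consider these explanations, in order.

1. Macrophages probably recovered after dosing stopped, in time for the main period of collagen deposition. Counts on days 5, 7 and 10 would show this.
2. The remaining cells may have been enough. Half were still there, and resident macrophages, platelets and splint tension supply signals that your cultures lack.
3. You may have missed a modest effect. Eight mice per group gives good power only for differences of about 1.5 standard deviations, so check whether the confidence interval includes a reduction you'd care about.

Next I'd compare vehicle with dosing on days 0 to 3, 3 to 10 and 0 to 14. Add a day 7 cohort for macrophages and α-SMA, size the groups from your observed variance, and analyse by mouse. Record splint failures, since contraction distorts scar area.

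Before using more animals, score your existing wound-centre sections blind with picrosirius red under polarised light, as collagen organisation can change without the amount changing. If sustained macrophage reduction also leaves scars unchanged, CCR2-dependent recruitment probably isn't limiting in this model.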